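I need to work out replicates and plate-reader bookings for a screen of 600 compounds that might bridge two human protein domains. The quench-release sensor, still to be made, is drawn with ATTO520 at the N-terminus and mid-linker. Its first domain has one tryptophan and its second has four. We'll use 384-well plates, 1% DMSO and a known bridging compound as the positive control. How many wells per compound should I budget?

Any number I choose rests on a signal window, and that window rests on a layout nobody has evaluated. For a switching probe, the window comes from quenching that the ligand undoes. Distant quenchers supply little, and permanent ones supply none. At constant noise, halving the change roughly quadruples the replicates needed.

This drawing may lose on both counts. The terminal dye adjoins the tryptophan-poor domain, and the linker dye could quench it in the bound and free states alike. Both choices weaken rapamycin sensors, although the mechanisms are only inferred and our pair could differ. If it behaves similarly, routine duplicates might miss real hits, or I might book weeks of reading to compensate for an avoidable design.

The first booking should therefore be a pilot. I'll request one N-terminal ATTO520, about eight flexible residues, the four-tryptophan domain, an unlabelled linker of about fifteen residues, and the other domain. Double labelling helps some antibody sensors, but I have no reason to think our compounds would release its extra quenching. I'll make the reverse order as a check, and read repeated wells of each with solvent alone and with saturating positive control. The replicate number will come from the change and scatter of the better single-dye construct.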